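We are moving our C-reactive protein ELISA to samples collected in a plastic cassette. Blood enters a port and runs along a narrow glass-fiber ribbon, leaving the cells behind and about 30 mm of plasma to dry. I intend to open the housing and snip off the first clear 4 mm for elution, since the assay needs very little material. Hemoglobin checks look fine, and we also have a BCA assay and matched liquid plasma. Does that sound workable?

Move your cut and make it longer. Your cassette still separates blood laterally through glass fiber, and the clear band nearest the cells can deliver close to double the protein per area. That excess enters the eluate whichever instrument reads it, and a hemoglobin check will miss it.

Start by mapping the ribbon, since the pattern is poorly documented across designs. Run triplicates from two or more donors, slice them every 5 mm from the cell boundary, and find where raw recovery per area levels off.

Unless that suggests otherwise, throw away the nearest 5 mm and elute the whole stretch between 5 and 20 mm, diluting as needed. Hold those positions fixed, because yield keeps easing downward. Convert area to volume using a factor calibrated against your liquid plasma.

Measure total protein by BCA. If it and CRP shift together among replicates, multiply CRP by (mean total protein across ribbons / this ribbon's total protein). Retain the original values to preserve real differences between people. Finally, require a coefficient of variation under 20% and examine ribbon-to-liquid ratios in several donors.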